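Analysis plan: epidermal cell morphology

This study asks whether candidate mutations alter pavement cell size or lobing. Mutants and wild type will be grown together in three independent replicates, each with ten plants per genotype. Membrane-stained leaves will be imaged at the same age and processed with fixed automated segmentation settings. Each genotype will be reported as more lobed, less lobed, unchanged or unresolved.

Standard practice compares the automated measurements directly, but segmentation may omit large, highly lobed cells and so mask increased lobing. Fixed settings cannot prevent this. Because evidence on the bias is sparse, we will assess it in our images.

Missed and split cells will be counted on overlays for each genotype. A blinded analyst will outline in ImageJ all complete, in-focus cells touching each field's diagonal, targeting 100 per genotype per replicate. Outcomes will be area, circularity (4π × area / perimeter²) and solidity (area / convex hull area).

We will compare the methods' distributions, emphasizing large and low-circularity cells. To allow for the diagonal's size preference, detected and missed cells will also be compared within the traced sample.

Differences from wild type will be estimated by both methods, with plants as the unit. Traced results will be primary if detection is shape-dependent or the estimates conflict. An "unchanged" classification will require a traced confidence interval that excludes a prespecified meaningful effect. Automated lobe measurements will be reported as applying only to detected cells.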